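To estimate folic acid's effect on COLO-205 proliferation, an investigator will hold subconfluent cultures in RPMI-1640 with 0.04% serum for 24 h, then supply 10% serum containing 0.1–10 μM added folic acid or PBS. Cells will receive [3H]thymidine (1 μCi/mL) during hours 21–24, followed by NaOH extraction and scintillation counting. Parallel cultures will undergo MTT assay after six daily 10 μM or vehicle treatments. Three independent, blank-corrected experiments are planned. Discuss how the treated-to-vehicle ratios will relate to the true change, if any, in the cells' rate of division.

RPMI-1640 already contains about 2.3 μM folic acid, so the additions raise it by roughly 4% to just over fivefold. Extra folate could increase de novo thymidylate synthesis and dilute the tracer, which is present at only tens of nanomolar, lowering counts without slowing division. That would matter in folate-starved cells. Here, folate is already well above the tens to hundreds of nanomolar that generally support growth, and serum withdrawal does not remove it, so a large change in dilution is unlikely.

Cell death could also lower both signals, but a 20% drop in counts would require losing roughly a fifth of the synthesising cells within a day. Folic acid at about 12 μM is close to the 9 μM in ordinary DMEM and far below concentrations at which it precipitates. Appreciable killing is therefore improbable.

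Timing matters more for the size of the effect. The pulse samples DNA synthesis in one window after serum restoration, so delayed S-phase entry can change counts more than it changes sustained growth. MTT instead accumulates differences. Assuming a doubling time of roughly one day, controls expand about 64-fold in six days, and a 10% slower rate gives a ratio of about 0.66. Starting with 2,000 cells in a 96-well plate would yield about 130,000, enough to crowd the well and flatten the MTT response, so seeding must be sparse.

Both ratios should therefore follow the direction of any real change in proliferation and remain near one if there is none. Concordant decreases would reasonably indicate slower proliferation, with little effect expected at 0.1 μM. Neither ratio is itself the ratio of division rates. Thymidine gives relative DNA synthesis at 21–24 hours, while, for exponential growth within the linear MTT range, the fractional change in rate is approximately log2 of the MTT ratio divided by the number of control doublings.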